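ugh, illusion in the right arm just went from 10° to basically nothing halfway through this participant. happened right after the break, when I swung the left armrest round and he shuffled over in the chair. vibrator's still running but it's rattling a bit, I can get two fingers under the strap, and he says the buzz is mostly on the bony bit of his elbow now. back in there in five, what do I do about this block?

The vibrator has almost certainly slipped off the tendon. Mark everything since the break as invalid, keep the files, and rerun the block after refitting. The earlier trials should be fine.

Switch it off and settle him back in his original position. Have him flex gently against your hand, find the biceps tendon at the front of the elbow crease, and seat the head over it. Tighten until snug, with no tingling or colour change in the hand. If it still rattles, check for a loose mount. Mark the spot on his skin and check the left strap too.

Put the left armrest back unless the move was part of the protocol, since the other arm's position can affect the illusion. Get a brief biceps contraction, let him relax fully, retake the baseline and run one test trial without saying what he should feel. If it's near 10°, rest him a minute and restart.

If not, give him two or three minutes off, reposition once and retry. If the fit is good but the illusion stays weak, run the block and flag it. If you can't stop the rattle, swap vibrators or record the block as missing. Log the time, loose strap and armrest move, with the strap as the reason for exclusion.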